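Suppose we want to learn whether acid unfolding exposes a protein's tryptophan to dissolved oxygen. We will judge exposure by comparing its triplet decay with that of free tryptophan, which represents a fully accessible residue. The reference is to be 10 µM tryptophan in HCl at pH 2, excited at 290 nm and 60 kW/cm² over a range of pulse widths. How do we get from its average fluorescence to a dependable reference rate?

Begin with what the detector averages. For a pulse of width w,

F(w) = (1/w) ∫₀ʷ B(t)[1 − D(t)] dt,

where D is the dark fraction and B is the mean brightness of the remaining molecules. The usual analysis holds B constant, so F can only fall as D grows.

Unbuffered tryptophan under these conditions contradicts that prediction. F falls within 200–300 ns and then rises over 0.5–10 µs. The best available interpretation is that excitation lowers the pKa and increases the zwitterion fraction z, although rotamer changes may contribute. Taking brightness as proportional to lifetime, with 1 ns for the cation and 3 ns for the zwitterion, gives

B ∝ (1 − z) + 3z = 1 + 2z.

Growth in z can therefore offset growth in D. This could mask the reference's triplet relaxation and distort every exposure estimate based on it. We must either suppress the brightening or model it.

1. To suppress it, add 40 mM HEPES and then set pH 2. The rise becomes negligible, probably because proton exchange gets faster.

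2. Compare unbuffered, HEPES-containing and ionic-strength-matched NaCl samples at pH 2 and the highest irradiance. Keep HEPES if it alone removes the rise. If NaCl also does, the proton account becomes doubtful and either additive will serve. If all three coincide without rising, buffer is needed only to hold pH.

3. Repeat that comparison with the protein, since it remains unknown whether proteins show the rise.

4. If buffer must remain scarce, model ground and excited states of both forms. Fix the lifetimes above and independently measured triplet rates, exclude the fast initial fall, and require the fit to follow the rise without systematic residuals. Do not extend this model across a full unbuffered pH titration.

Because the triplet rate is our unknown, we choose suppression. Record the reference in 40 mM HEPES, fit its microsecond decline with B constant, and measure the protein in the same medium.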